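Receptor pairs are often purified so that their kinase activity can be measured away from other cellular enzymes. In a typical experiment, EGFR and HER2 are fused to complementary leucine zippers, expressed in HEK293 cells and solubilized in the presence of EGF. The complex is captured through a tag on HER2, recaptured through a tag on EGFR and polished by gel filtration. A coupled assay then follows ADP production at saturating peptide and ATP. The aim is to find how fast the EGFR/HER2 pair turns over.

Dividing the rate by total dimer assumes that every dimer contains HER2. However, EGF drives much stronger EGFR self-association, and even this purification can leave roughly one homodimer per heterodimer. The two coelute, and their mixture gives both gel bands. The evidence for this proportion is narrow and the route of carryover is unknown, so establish the composition of each preparation.

1. Assess competition by fluorescence-detection gel filtration of differently tagged receptors, with and without EGF and zippers. Be suspicious if homodimers form readily while heterodimers need the tether.

2. Most importantly, measure the EGFR:HER2 molar ratio R in the assayed pool by calibrated fluorescence or quantitative mass spectrometry. With only these two dimers present, the heterodimer fraction is f = 2/(R + 1), so R = 3 means half. Look for drift across the peak.

3. Classify cryo-EM particles allowing for both species, and count before discarding classes. Heterodimer ectodomains tend to tilt relative to the micelle, whereas homodimers stand upright. Counts only approximate solution abundance.

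4. Replace EGFR's dimerization arm (precursor residues 266–281) with a flexible linker. This disrupts homodimers while preserving HER2 binding and phosphorylation. Replacing HER2's arm (270–285) impairs both readouts and provides a negative control. Neither variant is validated for purification or kinetics, so recheck composition.

5. Measure homodimer turnover, k_AA, under matched conditions. Calculate heterodimer turnover as k_AB = [k_obs − (1 − f) × k_AA]/f, where k_obs is the rate per total dimer. The formula assumes independent contributions and is untested in this system, so propagate the error in f and compare with the EGFR arm variant.

The raw rate is not a lower bound, because faster homodimers inflate it just as slower ones depress it. Until f is known, report the preparation's activity with the homodimer contribution undetermined. Even the corrected value describes tethered receptors in detergent, since their contacts in cells are transient.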